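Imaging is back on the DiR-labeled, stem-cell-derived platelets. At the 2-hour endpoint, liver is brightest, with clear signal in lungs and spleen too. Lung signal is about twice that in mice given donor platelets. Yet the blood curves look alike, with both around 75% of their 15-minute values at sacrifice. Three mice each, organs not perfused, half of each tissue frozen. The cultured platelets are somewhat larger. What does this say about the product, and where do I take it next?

The platelets that circulate seem to persist as well as donor platelets over two hours, but my bet is that an extra fraction lodges in the lungs on first pass. Normalizing to 15 minutes would hide that loss. Larger size, including residual megakaryocytes or proplatelet fragments, is the likeliest reason, followed by activation and aggregation. Liver and spleen uptake is expected.

Treat the twofold difference as provisional with three unperfused mice, especially as larger platelets carry more DiR. First, recalculate 15-minute recovery as a percentage of injected dose, compare lung to liver ratios, and image equal numbers of both labeled products. Lower recovery with a higher ratio supports trapping, whereas uniformly brighter organs suggest labeling.

Next, section the frozen lungs and stain with a human-specific CD41 antibody, plus mouse CD31 and fibrin. Single large cells in capillaries point to size, clumps suggest aggregation, and dye without CD41 suggests transfer or degraded cells.

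For size, remove large cells with a spin at about 100 g. For clumps, check P-selectin and PAC-1 binding, and wash gently with PGE1. Then repeat with five or six mice per group, bleeding from 2 minutes to 24 hours, with perfused organs at 15 minutes, 2 hours and 24 hours. Lung signal that fades as blood counts rise would suggest temporary holdup, which is much less worrying.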